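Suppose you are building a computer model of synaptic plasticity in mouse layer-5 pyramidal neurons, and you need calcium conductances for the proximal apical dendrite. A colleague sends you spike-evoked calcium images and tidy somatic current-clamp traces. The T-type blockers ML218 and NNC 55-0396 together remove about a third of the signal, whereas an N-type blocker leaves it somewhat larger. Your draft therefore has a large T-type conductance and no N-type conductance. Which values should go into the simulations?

Notice that calcium went up when a route for calcium was closed. N-type channels can activate BK potassium channels, so blocking them widens the spike and lets other channels admit more. The T-type mixture can shrink the dendritic spike, so losing a third does not establish substantial T-type influx. Neither of your conductances is justified yet, however tidy the somatic traces look.

Ask for voltage imaging at the calcium site, at 20 kHz, with identical delivery of each blocker in around 8–10 cells. Compare heights, align peaks and subtract control from drug. Widening beyond prestimulus noise within 0.5 ms after the peak suggests tight BK coupling.

Next, apply 1 μM iberiotoxin, add the N-type blocker, and calculate 1 − (signal with both)/(signal with iberiotoxin). If calcium now falls, that supports modeling N-type channels coupled to BK, though the fraction describes a broadened spike. If the T-type mixture lowers the spike, leave that conductance unresolved and try a chemically unrelated blocker.

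These effects are not seen consistently across labs, so verify them in the cells you are modeling.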